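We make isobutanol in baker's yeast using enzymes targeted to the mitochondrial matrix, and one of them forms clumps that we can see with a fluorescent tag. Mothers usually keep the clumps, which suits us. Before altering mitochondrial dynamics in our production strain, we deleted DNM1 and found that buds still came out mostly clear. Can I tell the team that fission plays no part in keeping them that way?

Not yet. Your knockout still fuses mitochondria, forming nets that can hold clumps together and disguise poor retention. Delete FZO1 in that knockout, check that the mitochondria are tubular, and compare clump merging and bud inheritance against your parent strain. Slower merging with more affected buds would mean that the fission and fusion cycle matters. Also make dnm1Δ mgm1Δ, believed to have a divided matrix, to see whether the remaining merging depends on matrix continuity. Your enzyme may behave differently from the single model protein behind this advice, so look for its clumps in the knockout's nets.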